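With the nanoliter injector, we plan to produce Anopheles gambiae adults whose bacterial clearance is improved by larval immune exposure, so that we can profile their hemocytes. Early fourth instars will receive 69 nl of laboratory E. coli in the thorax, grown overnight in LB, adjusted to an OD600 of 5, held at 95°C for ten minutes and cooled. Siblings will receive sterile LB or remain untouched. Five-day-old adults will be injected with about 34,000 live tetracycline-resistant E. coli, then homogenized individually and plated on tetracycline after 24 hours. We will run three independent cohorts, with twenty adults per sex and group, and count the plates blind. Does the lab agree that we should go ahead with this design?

An OD600 of 5 corresponds to roughly two to four billion E. coli per milliliter, so 69 nl delivers around 150,000 to 300,000 cells. That is ample for an acute response in a larva weighing a few milligrams. Peptidoglycan survives ten minutes at 95°C, so neither the starting dose nor loss of immune recognition is a serious concern.

Duration is less favorable. Finishing the fourth instar takes about two days, pupation one or two more, and the challenge comes five days after emergence. The effect must therefore last eight or nine days and cross metamorphosis. Hemocytes take up bacteria within hours, and amidases degrade their peptidoglycan. Even with a generous half-life of one day, less than half a percent of the killed material would remain at challenge. Live bacteria can multiply, keep shedding peptidoglycan fragments and persist into the adult, whereas a killed dose relies on one pulse leaving a lasting change in the hemocytes. That is possible, but the adults may well clear bacteria no better than siblings wounded by the LB injection.

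The assay should be able to reveal a useful difference. Assuming a standard deviation of half a log in colony counts, sixty adults per sex and group give a standard error near 0.09 log for a comparison, enough to detect about a twofold change if cohorts are consistent. Tetracycline plates should exclude most resident bacteria, so background colonies are unlikely to rival a challenge of 34,000 cells. The main risk is thus a well-measured absence of the phenotype needed for profiling.

The design should be amended before all three cohorts are committed, since there is a considerable, though uncertain, chance that killed bacteria will not improve adult clearance. Add a group given live, tetracycline-sensitive laboratory E. coli at a dose the larvae survive, so that carryover cannot inflate the plate counts. Then confirm improved clearance against the LB siblings before choosing which treatment supplies the hemocytes.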